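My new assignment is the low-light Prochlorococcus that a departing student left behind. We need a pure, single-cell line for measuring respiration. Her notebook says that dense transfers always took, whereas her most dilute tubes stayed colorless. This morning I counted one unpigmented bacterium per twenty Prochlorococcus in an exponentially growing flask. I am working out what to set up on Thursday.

The crucial step is drying drops of about one cell completely onto a 0.2 µm filter over live helpers. Any lingering liquid lets contaminants spread, as they probably do inside pour plates. The helpers underneath supply the chemical support that her dilute tubes likely lacked.

For the base, I need seawater with 0.3% low-melting-point agarose, Pro99 nutrients, fresh sulfite at 1 mM and bicarbonate at 6 mM. Mid-exponential Henriciella go in at 35°C, to 100,000 per mL. The polyethersulfone filters go on at the last moment, because early placement slows drying. Each gets twelve 10 µL spots at 500, 250 or 125 cells/mL, followed by 30–60 minutes under laminar flow.

Sealed in their usual dim light, separate undiluted control spots should grow within two weeks, and single colonies in four to six. Counts approaching 5, 2.5 and 1.25 colonies per spot would argue for individual founders. I'll pick from the sparsest spots and verify purity by broth and DNA staining.

Success isn't assured with Prochlorococcus. If only dense spots grow, I'll change helpers.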